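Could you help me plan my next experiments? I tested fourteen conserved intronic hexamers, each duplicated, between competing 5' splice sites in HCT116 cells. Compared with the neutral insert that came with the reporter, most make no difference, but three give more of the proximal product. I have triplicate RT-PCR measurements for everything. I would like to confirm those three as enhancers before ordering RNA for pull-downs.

Hold the order, because a suppressing reference would produce this same pattern. If yours was vetted only for exonic signals, it may harbor an intronic element. Your three enhancers could then be inert, while the other eleven suppress the proximal site as much as the reference does.

1. Check the reference and its junctions against whole families of conserved intronic motifs, plus exonic enhancers and silencers.
2. Whatever you find, build eight unrelated twelve-base controls, checked the same way. Some active sequences match nothing known.
3. Transfect them in triplicate beside your existing constructs and compute distal / (distal + proximal).
4. Set aside controls having both a motif and its predicted shift. Record those decisions and show all other outliers.
5. Retest all fourteen against the retained controls' mean at p below 0.01, then against the retained control with the highest distal use.

If your old reference sits well above the panel and the three fall within it, drop the enhancer claim. Direction varies among reporters, so let that measurement decide.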